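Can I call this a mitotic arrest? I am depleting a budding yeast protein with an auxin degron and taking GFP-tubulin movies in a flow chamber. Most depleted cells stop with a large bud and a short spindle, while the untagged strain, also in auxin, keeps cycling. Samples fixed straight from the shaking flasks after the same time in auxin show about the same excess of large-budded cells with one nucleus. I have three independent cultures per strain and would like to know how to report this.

Yes, you can, and the standard comparison with your untagged strain will do.

I would hesitate if the arrest had appeared only in movies. Losing a protein can make cells unusually susceptible to excitation light or to life in a chamber, and then even a control recorded with identical settings gives a misleading baseline. The remedy is to score both strains without filming. Your flask samples already provide that information. Those cells were fixed before they saw a microscope, and they show a similar excess, so there is no reason to add an imaging control experiment.

Score the fixed samples blind for bud size and nuclear division. Calculate the fraction of large-budded cells with an undivided nucleus in each culture, then report the difference between strains with a confidence interval, using cultures as replicates. From the movies, plot the time from spindle formation to elongation, treating cells still waiting at the last frame as censored. You can describe the phenotype as an arrest before anaphase following depletion.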